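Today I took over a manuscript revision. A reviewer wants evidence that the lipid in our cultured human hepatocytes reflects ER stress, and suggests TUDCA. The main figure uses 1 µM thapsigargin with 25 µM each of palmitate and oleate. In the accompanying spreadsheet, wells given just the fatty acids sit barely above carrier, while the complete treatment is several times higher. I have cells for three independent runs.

Do I need to change the conditions first? I would if the figure relied on enough palmitate to maximize steatosis. Under those conditions, fat alone generates much of the staining and a chaperone may show no benefit, so I would have to work down through several loads to find an informative one.

Our palmitate is only 25 µM, and the matched control is already in the spreadsheet. Nearly all of the increase requires thapsigargin. The reviewer's straightforward experiment is therefore the right one, and a titration would use up cells without helping to answer the request.

For each run, I will repeat the figure's groups in triplicate, pretreating with either vehicle or 500 µM TUDCA. I will compare lipid per nucleus, watch for cell loss, and note any effect on the wells without thapsigargin. I also want RNA at roughly 4 hours for CHOP and spliced XBP1, to show that the drug eased the stress. If those transcripts drop and lipid does not, I will report that as a lack of rescue.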